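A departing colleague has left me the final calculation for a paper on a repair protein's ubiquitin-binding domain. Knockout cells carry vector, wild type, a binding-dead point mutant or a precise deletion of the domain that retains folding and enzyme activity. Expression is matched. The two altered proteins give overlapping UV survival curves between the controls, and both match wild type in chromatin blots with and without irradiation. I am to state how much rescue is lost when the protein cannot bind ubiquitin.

A survival curve registers everything a mutation does to a protein, whether or not the designer intended it. That is why I hesitate before equating a point mutant's defect with lost binding. In human Polη, a substitution in the ubiquitin-binding zinc finger can leave little protein on chromatin and impair rescue much more than removing the domain does. The warning signs are chromatin depletion and a point mutant that performs worse than the deletion.

Neither sign is present in these files. The substitution and the deletion give the same survival, and both proteins reach chromatin normally. I have no extra defect to separate out, so I can use the standard comparison of point mutant, wild type and vector.

First, I will divide each irradiated reading by the unirradiated reading from the same pool and experiment, so that unequal plating does not look like sensitivity.

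Second, I will fit the curves and extract the dose at which 37% of cells survive, making sure it lies within the tested range.

Third, I will put those doses into (wild type − point mutant)/(wild type − vector). The denominator is all the protection that the normal protein supplies, and the numerator is the part that the mutant fails to supply.

Fourth, I will repeat the calculation for each independent experiment and report the mean with a confidence interval. Wells from a single plate will not count as separate experiments.

Fifth, I will show the deletion's value and the existing chromatin blots beside that result, since they support the attribution.

Then I can write that losing ubiquitin binding costs this fraction of rescue in the otherwise intact protein, in these cells and under these assay conditions. The question can be answered from the data I was given, and I see no reason to delay the paper for more cloning.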